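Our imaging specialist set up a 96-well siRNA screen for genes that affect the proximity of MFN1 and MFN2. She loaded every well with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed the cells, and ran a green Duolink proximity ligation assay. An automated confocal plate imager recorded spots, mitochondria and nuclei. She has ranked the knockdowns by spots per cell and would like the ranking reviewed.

Treat the ranking as provisional. Loading this MitoTracker before fixation can reduce the number of spots detected. Uptake depends on membrane potential, so knockdowns may lose spots unequally despite identical staining, and no correction factor exists. Repeat with paired wells for each siRNA, processed together. Rank on total spots divided by nuclei in wells that never receive MitoTracker. Stain the partner wells only to show localization and measure mitochondrial content, using immunofluorescence for content if potential differs. The evidence is limited, so image both wells identically to check the loss.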